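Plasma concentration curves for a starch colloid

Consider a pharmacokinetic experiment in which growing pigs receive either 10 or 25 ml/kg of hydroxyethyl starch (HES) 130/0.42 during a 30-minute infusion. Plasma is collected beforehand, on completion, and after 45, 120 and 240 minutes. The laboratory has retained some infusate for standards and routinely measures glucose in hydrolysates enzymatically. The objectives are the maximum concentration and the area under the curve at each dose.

Both quantities should be derived from an o-toluidine assay, which responds to substituted and unsubstituted glucose. Enzymatic detection misses substituted units, so infusate calibration holds only while the degree of substitution (DS) stays constant. In circulation DS rises, mostly during the infusion itself. Expect o-toluidine values about 15–30% above enzymatic values from the maximum through four hours. This range rests on limited evidence for one product and should not serve as a correction factor.

Prepare samples and standards identically by hot alkaline digestion, ethanol precipitation, acid hydrolysis and neutralization. Measure unsubstituted glucose (U) and total glucose (T) in each, then calculate DS = 1 − U/T. Check the infusate's value, DS₀, against its label. The ratio of o-toluidine to enzymatic HES is (1 − DS₀)/(1 − DS), so a hypothetical rise from 0.42 to 0.52 gives 1.21. Because DS comes from these same assays, that relationship provides no independent confirmation.

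The proper agreement control is freshly spiked, ice-cold blank plasma processed without delay. Within each dose, analyze the step from infusate to completion separately from subsequent change.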